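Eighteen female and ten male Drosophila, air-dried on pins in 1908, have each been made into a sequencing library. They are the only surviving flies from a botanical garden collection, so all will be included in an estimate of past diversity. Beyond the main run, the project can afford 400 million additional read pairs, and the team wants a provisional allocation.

The natural first move is to save those reads for the males, since they began with less tissue. Following the DNA from death to library suggests the reverse.

Coverage depends on surviving, mappable fragments. A 1 mg male can retain enough for a good genome. A female starts with almost twice the mass, but may dry more slowly and lose more than that advantage to decay. Later storage preserves the deficit.

Reserve should therefore follow the chance of a weak library, p, multiplied by the specimen count, n:

Group share = np / Σnp.

Taking p as roughly one third for females of this age and one tenth for males gives 18/3 = 6 and 10/10 = 1. Females provisionally receive six sevenths, about 340 million pairs, leaving 60 million for males.

Both rates are rough, drying is only a proposed cause, and results elsewhere are mixed. Check with a light initial run, comparing the sexes for insert length, mapped fraction and duplication. Ultimately, spend the reserve on genomes under 10× depth or 80% breadth whose libraries still contain unsequenced molecules.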